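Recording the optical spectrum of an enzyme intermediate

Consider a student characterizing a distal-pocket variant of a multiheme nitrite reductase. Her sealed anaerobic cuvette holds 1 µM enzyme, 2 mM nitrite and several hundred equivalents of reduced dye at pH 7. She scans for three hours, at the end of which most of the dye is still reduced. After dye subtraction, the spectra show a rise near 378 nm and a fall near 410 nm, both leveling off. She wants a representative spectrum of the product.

The standard practice is to let nitrite and reductant generate the nitrosyl and to take the plateau spectrum as the product. Its weakness appears when electrons are scarce. If a concentrated sample has only a few equivalents of reductant and its heme releases NO, turnover drains the supply and occupancy may fall by half or more. A large excess of an NO donor, added after reduction, is then needed to favor the bound state.

In this cuvette, reduced dye remains plentiful through the last scan. Any site that loses NO can make more from nitrite, so that weakness does not apply. The long observation has also allowed for the sluggish formation seen in some variants.

The student should therefore proceed normally, without a donor. She averages several dye-corrected scans from the plateau, subtracts the starting enzyme spectrum to display the change, and reports both with the incubation conditions. The plateau should be judged from the heme bands, because dye oxidation also reflects continuing turnover. The gain near 378 nm and loss near 410 nm are consistent with a five-coordinate ferrous nitrosyl.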